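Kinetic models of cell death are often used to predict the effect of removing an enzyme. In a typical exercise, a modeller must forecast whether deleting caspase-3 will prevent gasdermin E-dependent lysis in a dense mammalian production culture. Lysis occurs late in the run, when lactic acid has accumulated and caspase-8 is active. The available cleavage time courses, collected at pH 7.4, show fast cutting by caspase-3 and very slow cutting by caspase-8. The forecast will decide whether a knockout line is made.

A model built on these rates will predict protection, but it assumes that the cytosol stays neutral. At pH 6.5, caspase-8 cuts gasdermin E markedly better, attacking the same Asp270 bond as caspase-3, and acidified cells appear able to skip caspase-3. The knockout might therefore still lyse. Evidence for this route is sparse and supplies no rate constants, so they must be measured.

Repeat the time courses at pH 7.4, 7.0 and 6.5 in a MES/HEPES buffer, starting with 2 µM substrate and 100 nM enzyme. Sample at 0, 30 and 120 minutes, or earlier if cleavage nears completion. Include enzyme-free blanks throughout, plus inhibitor and D270A controls at 6.5. For substrate well below Km, calculate kcat/Km ≈ −ln(1 − f)/(E × t) from the cleaved fraction f, active enzyme concentration E and time t.

Next, measure intracellular pH late in the run and give the model constants obtained at that value. Do not assume that caspase-8 becomes as efficient as caspase-3. Check the forecast by knocking down each enzyme separately under late-culture conditions before committing to the new line.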